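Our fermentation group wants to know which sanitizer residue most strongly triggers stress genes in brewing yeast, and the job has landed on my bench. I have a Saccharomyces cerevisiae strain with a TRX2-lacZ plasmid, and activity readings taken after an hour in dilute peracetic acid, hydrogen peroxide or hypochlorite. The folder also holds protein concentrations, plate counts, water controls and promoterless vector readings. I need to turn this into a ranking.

Normally I would divide treated activity by control activity, but that assumes the sanitizers leave the reporter alone. All three are oxidants, which can inactivate β-galactosidase and may impair translation. Each could mask a different amount of induction and so reverse the order. Nothing in the folder would reveal that, and washing the yeast won't undo it. My ranking needs to rest on mRNA.

1. I'll incubate extract from untreated, LacZ-expressing yeast with each dose or water for an hour, alongside sanitizer-only blanks. Reducing agents go in only at the assay, because they would quench the oxidants. Retention is treated activity divided by water-control activity.
2. I'll expose yeast carrying a constitutive fusion in the same way. Even that promoter might respond, so I'll measure lacZ mRNA too. Activity dropping relative to message means interference.
3. I'll accept enzyme readings only at doses where neither test shows a loss beyond replicate scatter. If one sanitizer fails, I'll dilute it and retest, or compare all three by RNA.
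4. I'll grow at least three independent cultures and take RNA and extract from the same flasks. Quantitative RT-PCR will cover lacZ, native TRX2 and a reference such as ACT1, whose stability I must confirm. Reactions without reverse transcriptase will expose plasmid DNA.
5. I'll take ΔCt as target Ct minus reference Ct. Provided amplification is close to doubling each cycle, mRNA fold is 2^(ΔCt water − ΔCt sanitizer). Enzyme fold is treated over control specific activity, after subtracting background.
6. I'll present both, with mRNA settling any disagreement. I won't divide enzyme fold by retention, since exposure inside yeast differs from exposure in extract.

The evidence for reporter damage is limited, and residue-level doses may spare the enzyme, which my first two steps will check. I also can't blame every gap on oxidation. Stable LacZ made before treatment compresses short-term induction, and a plasmid promoter can behave differently from its chromosomal copy.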